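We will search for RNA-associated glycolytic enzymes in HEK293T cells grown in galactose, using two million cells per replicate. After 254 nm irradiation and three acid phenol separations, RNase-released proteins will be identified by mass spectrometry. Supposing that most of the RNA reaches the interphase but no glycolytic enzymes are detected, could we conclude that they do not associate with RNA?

This argument uses recovery of a carrier to vouch for recovery of its cargo. The two can diverge when a few attachments suffice to move the carrier, but every cargo molecule needs its own.

Here a handful of crosslinks can take a transcript to the interphase, while most of its proteins probably remain unlinked and are lost. With so few cells, the proposed negative could easily be false.

The search should use 0.1% formaldehyde for 10 minutes at room temperature, quenched with 125 mM glycine for 5 minutes. It recovers much more protein than UV while staying RNase-dependent and excluding actin and histone H3. Judge capture by proteins such as hnRNP C, and report any missing enzyme only as undetected. Enzymes that do appear may be indirect partners, so reserve UV for testing their contact with RNA.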